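Repeating a measurement tells you nothing about whatever stayed the same in every repeat.

Hold a bead carrying opposing molecular motors against their track, and it may pull one way again and again. Let it tumble, put it back, and it may reverse. Probably the same few motors had been doing all the pulling.

Or ask which layer of a neural network best matches a brain region's responses to sound. New listeners confirm your choice, but a scoring method that weights features differently picks another layer. In both cases, consistency hides a dependence.

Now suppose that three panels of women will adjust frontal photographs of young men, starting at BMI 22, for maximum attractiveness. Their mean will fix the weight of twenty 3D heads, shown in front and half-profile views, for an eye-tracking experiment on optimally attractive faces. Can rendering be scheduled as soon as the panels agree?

The panels are our repeated pulls, or our new listeners. The photograph is the placement or scoring method that nobody varied. Agreement could therefore make us confident in a number that won't travel.

Only measurement could supply the direction. Women choose about BMI 21 in photographs, whichever panel you ask, but roughly 1.4 units more in two-view 3D, for unknown reasons. The preference for slimming disappears, so our heads would be too thin. Before rendering, have one panel adjust both formats in randomized blocks, average their paired differences, and build the heads at the 3D optimum.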